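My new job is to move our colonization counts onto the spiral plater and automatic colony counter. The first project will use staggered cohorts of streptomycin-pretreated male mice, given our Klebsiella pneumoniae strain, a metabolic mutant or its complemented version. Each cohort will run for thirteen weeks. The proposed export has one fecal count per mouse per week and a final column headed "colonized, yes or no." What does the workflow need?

The last column needs the most thought. The counter will still be reading fecal cultures, and in these mice Klebsiella can persist internally for two to three months after such cultures go blank. A complemented mutant can be missing from pellets while sitting at roughly wild-type levels in the proximal intestine and colon, some 10 to 100 times the nominal fecal limit. Automatically converting zero colonies to "no" could erase a real rescue.

First, I will book necropsy at thirteen weeks after inoculation for every cohort. No mouse leaves early because of negative pellets.

Second, each animal gets five endpoint barcodes, for fresh feces, proximal intestine, ileum, cecum and colon. I want the contents kept apart because a mutant may be concentrated in the lower gut.

Third, I will weigh each sample, suspend it in a recorded volume and plate suitable dilutions on the same selective agar as the weekly pellets. I will confirm colony identity and add plates selecting a chromosomal marker wherever the usual resistance is on a plasmid, so plasmid loss does not pass for disappearance.

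Fourth, I need limits that reflect what the machine deposits. CFU per gram equals colonies divided by the grams of original sample delivered to the counted area. The detection limit is one divided by the grams delivered to the whole of the least dilute plate. Sparse plates should therefore be counted in full.

Fifth, the export must give load and limit for each sample, plus the fraction of positive mice for each strain and segment. An animal with growth only from gut contents will read "carriage without detectable shedding." One with no growth will read "undetected at sampled sites," with the limits attached.

I will replace the yes-or-no column with separate fields for shedding duration, gut load and location, and assess complementation on each.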